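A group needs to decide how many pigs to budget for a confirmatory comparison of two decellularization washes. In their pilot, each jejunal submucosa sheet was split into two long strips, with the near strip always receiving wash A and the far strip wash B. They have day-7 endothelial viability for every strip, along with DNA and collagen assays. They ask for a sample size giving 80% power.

Most people would put the pilot's mean paired difference and its standard deviation into a power calculator. Consider first what produces that difference.

The sheet contains neighboring smooth and wrinkled regions. Write each reading as:

viability = pig baseline + wash effect + region effect + noise.

If A landed on smooth tissue and B on wrinkled, subtraction gives:

difference = (A − B) + (smooth − wrinkled) + noise.

Pairing removes the baseline, and more pigs average down the noise, but the regional term stays. It can reach roughly forty points and outweigh the wash effect, even with matching DNA and collagen. That size is too thinly established to subtract as a correction.

The term cancels when both washes share a region. Therefore, repeat the pilot, separating the regions and randomly dividing each between washes. Calculate day-7 A minus B per pig within each region, and take the standard deviation, s.

For the smallest worthwhile difference δ, at two-sided 5% significance, n ≈ 7.85 × s²/δ². Refine this with a paired t calculation, and budget for whichever region needs more pigs.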